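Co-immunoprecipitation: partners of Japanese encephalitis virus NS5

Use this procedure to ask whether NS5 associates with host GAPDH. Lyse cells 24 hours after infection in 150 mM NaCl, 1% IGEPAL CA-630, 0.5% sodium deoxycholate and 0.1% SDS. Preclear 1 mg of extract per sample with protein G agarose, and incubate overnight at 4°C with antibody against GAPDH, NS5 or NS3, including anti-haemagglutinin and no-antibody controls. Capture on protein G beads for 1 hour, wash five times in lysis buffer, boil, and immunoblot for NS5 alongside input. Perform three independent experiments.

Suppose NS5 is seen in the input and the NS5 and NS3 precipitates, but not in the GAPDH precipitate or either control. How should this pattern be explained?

I can see that NS5 is detectable and precipitable, and the clean controls argue against nonspecific sticking. Its recovery with NS3 fits their known partnership and shows that a complex can survive this procedure.

Could the GAPDH antibody simply have missed its target? An NS5 blot cannot tell me. However, GAPDH is abundant and soluble, and an antibody suitable for immunoprecipitation should tolerate this buffer overnight. Capture would have to be very poor to hide a substantial association, so I consider this the less likely explanation. Reprobing the precipitate for GAPDH would check it.

I give more weight to the deoxycholate, SDS and five washes. These could readily remove a weak partner while sparing NS3, although that limits the conclusion without overturning it.

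I would read the pattern as NS5 associating with NS3, with no detectable stable association with GAPDH under these conditions at 24 hours. Transient or RNA-bridged contact remains possible, and the NS3 result does not itself prove direct binding. Before reporting the negative, I would confirm GAPDH capture and probe the NS5 precipitate for GAPDH.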